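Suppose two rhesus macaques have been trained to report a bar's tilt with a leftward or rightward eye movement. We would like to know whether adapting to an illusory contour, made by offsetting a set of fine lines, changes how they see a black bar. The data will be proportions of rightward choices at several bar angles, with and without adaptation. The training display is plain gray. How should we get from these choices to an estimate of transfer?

Start with what determines a choice. On background b, the animal's subjective vertical is the angle at which its fitted curve crosses 50 percent. Without adaptation, write this as

U(b) = c + L(b),

where c is the animal's own bias and L(b) is any bias that the background adds. After adaptation it becomes

A(b) = c + L(b) + T(b),

where T(b) is the transfer. Provided the biases add and stay stable, subtraction gives

T(b) = A(b) − U(b).

Using the gray baseline for a lined test would leave L(lines) − L(gray) in the answer. Every background therefore needs its own baseline.

Next, consider why T depends on b. In humans, tilt aftereffects weaken when adaptor and test backgrounds differ, possibly because background statistics alter neural tuning. An illusory contour comes surrounded by lines, so testing a bar on gray changes both the kind of contour and its context. A T(gray) near zero could reflect either change, and equating mean luminance does not separate them. The effect is known from people, but the same ambiguity is reason enough to include a matched condition for macaques.

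That condition must keep the context and lose the contour, which gives the procedure:

1. Copy the inducers' orientation, width, spacing and luminance, and remove the offsets.
2. Place the continuous lines midway between the adaptor's line positions and draw the bar over them.
3. Train the animals on this display and on gray of equal mean luminance.
4. Measure A and U on both, in counterbalanced blocks.
5. Sign each T so that repulsion from the adaptor is positive, and calculate D = T(lines) − T(gray) for each animal, with confidence intervals.

Report both values of T. If D is reliably positive, conclude that gray understates transfer in that animal and use the lined estimate as the main result. If the two agree closely, report their common level of transfer as holding on both backgrounds.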